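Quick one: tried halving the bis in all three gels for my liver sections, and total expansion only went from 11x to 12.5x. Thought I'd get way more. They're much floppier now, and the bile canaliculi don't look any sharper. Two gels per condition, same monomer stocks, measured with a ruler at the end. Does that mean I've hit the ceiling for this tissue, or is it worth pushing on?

I wouldn't cut the bis any further. You're probably near the useful limit of this recipe, though not necessarily of liver. Unless they're cleaved, the earlier networks restrain the last one, and chain entanglements remain however little bis you use. Your gain is only about 14%, which would barely show in an image and is uncertain with two gels per condition.

Go back to the original bis and run a tissue-free gel alongside, measuring after each stage and washing in deionized water until the size stops changing. Measure nuclei or matched landmarks before and after too, because a ruler only reports on the gel. If the tissue lags behind the blank, try doubling the digestion or denaturation time, or fixing more lightly.

If both stall together, the gels are the limit. With uncleaved gels, first try quenching leftover vinyl groups, which can bond each network to the next. Before the second and third castings, soak in 0.2% APS and 0.2% TEMED in water for 2.5 hours at 37 °C, then wash out the initiator in water, 30 minutes at 37 °C and 30 at room temperature. The gain is uncertain, so compare with an unquenched section and check that labels survive. You could then lower the bis in just the final gel, or move to a protocol with cleavable early gels, which typically reaches about 16x to 20x.

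For sharper canaliculi, though, I'd look at labelling and optics first. At 11x they should already be around 10 µm wide, so blur is more likely to come from sparse label, drift or imaging depth. Try an NHS ester protein stain to show the microvilli, stick the gel down with poly-L-lysine, and image close to the coverslip with a water immersion lens.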